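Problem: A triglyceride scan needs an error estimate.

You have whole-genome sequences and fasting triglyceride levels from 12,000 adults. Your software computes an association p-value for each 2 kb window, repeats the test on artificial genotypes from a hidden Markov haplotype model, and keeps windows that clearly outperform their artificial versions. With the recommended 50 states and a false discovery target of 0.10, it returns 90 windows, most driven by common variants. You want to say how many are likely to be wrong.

Most people would multiply 90 by 0.10 and report nine, perhaps discarding rare variants to be safe. That can understate the errors. When windows are scored by marginal p-values, hidden Markov controls, called knockoffs, can overshoot the target even for common variants and with 50 states. The likely reason is that a null window borrows signal from correlated causal variants, while a knockoff that reproduces those correlations too weakly borrows less and loses too often.

Rerun with sequential regression knockoffs, which tend to keep to the target with this score.

1. Group tightly linked variants and interpret each group as a unit.
2. Regress each dosage in turn on nearby correlated variants outside its group and their existing knockoffs. Its knockoff is the fitted value plus a permuted residual. Make five sets jointly.
3. Calculate T = −log10(p) identically for real and knockoff windows, adjusting for ancestry principal components.
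4. Take each window's largest T minus the median of the other five as its margin. Among margins of at least t, count R real winners and K knockoff winners. Keep the real winners at the smallest t with (1 + K)/(5 × max(1, R)) ≤ 0.10.
5. Confirm that correlations between groups survive replacing one variant with its knockoff.
6. Most importantly, test the generator and score together. Simulate hundreds of traits with realistic, known effects on your genotypes, run everything, and average the share of selections lacking a causal variant, entering zero for empty lists. Repeat at several distance tolerances, since false windows may adjoin true loci. Shuffled traits cannot reveal the fault because they contain no signal to borrow.

Quote a tenth of the new total as a rough count only if this check passes. If you must keep the original list, give its pipeline's simulated rate, or label 0.10 as nominal and possibly too low.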